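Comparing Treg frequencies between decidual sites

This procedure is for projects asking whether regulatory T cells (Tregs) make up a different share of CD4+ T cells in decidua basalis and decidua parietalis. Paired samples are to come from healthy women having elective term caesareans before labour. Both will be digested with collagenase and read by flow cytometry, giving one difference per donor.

1. Leave CD127 out of the initial Treg definition. Some Tregs in these digests express it, and the blood gate, CD25-high CD127-low, omits those above its cutoff from the count. Why do they express it? Tissue residency is one possible explanation, but the steps below hold whether or not it is right.
2. Within live CD4+ T cells, gate CD25-high CD26-low as Tregs and CD25-low/intermediate as conventional. CD26 is useful because conventional decidual cells express it and Tregs show little.
3. Verify the gates at both sites, as findings differ across labs. Stain an aliquot of each for CD4, CD25, CD26 and CD127, then for FOXP3 and Helios after fixation.
4. At a matched CD25-high cutoff, score the CD26-low and CD127-low gates for purity (the fraction of gated cells that are double-positive) and recovery (the fraction of double-positive CD4+ cells gated). Unequal losses or contamination could distort the site comparison.
5. Select one gate using those scores, apply it to both sites, and report each donor's difference in gated cells as a percentage of CD4+ T cells.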